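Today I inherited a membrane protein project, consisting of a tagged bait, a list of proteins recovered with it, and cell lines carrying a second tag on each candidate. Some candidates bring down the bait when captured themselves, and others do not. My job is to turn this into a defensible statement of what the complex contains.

Sorting by reverse recovery is tempting, but it could cost me most of the real subunits. Membership is compatible with a pull-down that works only one way.

What I need first is a native gel of gently solubilized membranes, probed for both tags. Each antibody gets a lane of untagged cells, or a large nonspecific anti-HA band could persuade me that everything runs together. If the bait complex disintegrates on the gel, this plan won't work.

I'll accept proteins that repeatedly migrate with the bait and specifically co-precipitate in either direction. Migration alone earns a provisional entry.

What about an empty lane? Even a sharp bait band may have lost a subunit to detergent. I'll blot both proteins across a dilution series first, and consider moving the tag only if nothing returns. Only after that would I label a protein that just co-precipitates as associated.

Other labs' findings are mixed, so I should verify doubtful assignments here by depleting a known subunit and examining native and denaturing blots.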